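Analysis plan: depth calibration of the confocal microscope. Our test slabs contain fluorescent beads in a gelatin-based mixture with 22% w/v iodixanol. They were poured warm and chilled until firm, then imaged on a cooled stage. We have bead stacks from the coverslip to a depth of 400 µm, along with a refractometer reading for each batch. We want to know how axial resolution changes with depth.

Iodixanol is a concern when a sample must solidify by collagen I fibril assembly, because a few percent can keep neutralized collagen liquid at 37°C. These slabs are gelatin, which still sets on cooling with 22% iodixanol, so the stacks will be analyzed as collected. We will select isolated, unsaturated beads, fit each axial intensity profile and record its full width at half maximum. Widths will be grouped by depth, and the median and spread will be reported for each slab alongside its refractive index.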